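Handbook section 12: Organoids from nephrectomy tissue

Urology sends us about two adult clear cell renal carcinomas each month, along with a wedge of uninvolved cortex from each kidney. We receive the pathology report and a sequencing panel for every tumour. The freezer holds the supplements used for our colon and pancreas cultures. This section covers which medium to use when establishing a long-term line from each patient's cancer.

The usual choice is a fully supplemented medium, but this also feeds normal epithelium in the specimen, which can overgrow the cancer.

1. Leave out A83-01 and R-spondin1 from the first plating. Normal kidney benefits from both, while these tumours generally need neither. Noggin and FGF10 are also dispensable.
2. Keep EGF at 50 ng/mL. Most tumours need it, although VHL loss induces their own EGFR ligands.
3. Use Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide and 10 µM SB202190 as a starting base. Add 10 µM Y-27632 during dissociation and for seven days to aid survival.
4. Confirm the choices by plating equal numbers of tumour and cortex cells separately in full medium and in versions lacking one factor each. Only the cortex comparison shows which omissions are selective.
5. At two weeks, divide each organoid count by that sample's full-medium count. Drop factors whose absence leaves tumour near one and lowers cortex.
6. Follow the combined omissions over several passages, tracking 3p loss and any VHL mutation, because protection in mixed cultures is inferred and its size is unknown.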